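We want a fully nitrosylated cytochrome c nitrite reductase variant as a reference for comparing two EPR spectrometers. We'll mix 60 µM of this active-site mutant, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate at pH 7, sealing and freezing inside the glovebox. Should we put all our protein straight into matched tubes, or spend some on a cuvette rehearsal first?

Oxygen is the usual fear, but freezing inside the box covers that. I'm more interested in your having a product that can shed its ligand, with very little fuel to remake it. Every replacement costs fuel, so occupancy sags as the supply empties.

Your variant can leak NO, and turnover will drain two equivalents of dye. A leaky variant gives a third to a half of the attainable signal, so both instruments would appear to undercount.

Rehearse first, and include a large excess of NO donor after reduction to drive the dissociation backward. Use 10 µM enzyme at the same ratios in a capped 1 mm cuvette. After 30 minutes, add 30 equivalents of DEANO from anaerobic alkaline stock, and watch for the rise at 375–380 nm to level off. Formation can take over an hour, probably because the proximal ligand leaves slowly. For the tubes, use 1.8 mM DEANO and wait a further 60 minutes capped, or as long as the rehearsal indicates. Confirm occupancy against Cu-EDTA before calling them references.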